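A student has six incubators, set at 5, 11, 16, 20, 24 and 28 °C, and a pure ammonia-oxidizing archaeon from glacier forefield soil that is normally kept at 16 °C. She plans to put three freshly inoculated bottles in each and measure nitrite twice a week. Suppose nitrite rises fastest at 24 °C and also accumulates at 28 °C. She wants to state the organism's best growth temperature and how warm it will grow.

**1. The usual reading gives an optimum of 24 °C and growth up to 28 °C. What is wrong with it?**

Both figures could be too high. A cold-adapted soil archaeon in pure culture can make nitrite fastest at a temperature where it then slows with every transfer. A few degrees warmer, it can nearly stop after one. Nitrite tracks biomass during balanced growth, but oxidation can carry on for a while where growth cannot last.

**2. What should she add to her experiment?**

She should subculture the 24 and 28 °C triplicates, each at its own temperature, moving 20% v/v into fresh medium with 1 mM ammonium when nitrite reaches 600–700 μM. Three passages in total is a reasonable start. Each passage's rate is the slope of the straight part of ln(nitrite) against time.

**3. If rates keep falling at both temperatures, what does she report?**

She lists both as showing short-term activity and passages the 20 °C bottles in the same way. If those hold steady and outpace the cooler cultures, she reports 20 °C as the optimum.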